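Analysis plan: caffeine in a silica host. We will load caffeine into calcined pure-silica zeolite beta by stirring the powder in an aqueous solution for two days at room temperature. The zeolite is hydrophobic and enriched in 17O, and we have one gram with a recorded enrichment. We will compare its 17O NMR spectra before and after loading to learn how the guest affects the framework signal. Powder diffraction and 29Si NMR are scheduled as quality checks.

Enrichment after loading will be treated as a quantity to measure. Pure-silica AFI, CHA, FER and MFI exchange framework oxygen with room-temperature water, even when hydrophobic and free of detectable silanols, and ordinary water removes label from CHA. Whether beta does likewise is not established, so we will not assume it is safe. Lost label could be mistaken for an effect of caffeine, and neither scheduled check identifies oxygen isotopes.

Before committing the batch, we will split a small portion. Half will undergo the two-day stir in ordinary water, without caffeine, and half will stay dry. Both will be dried identically, weighed and measured by short-flip-angle 17O magic-angle-spinning NMR. A drop in intensity per unit mass beyond measurement scatter will count as lost label.

As a first attempt at preserving the label, the stock will stay dry while we develop the loading conditions on unlabelled beta. Every labelled sample that is wetted will be dried and remeasured against a standard of known enrichment, and that value will enter the analysis.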